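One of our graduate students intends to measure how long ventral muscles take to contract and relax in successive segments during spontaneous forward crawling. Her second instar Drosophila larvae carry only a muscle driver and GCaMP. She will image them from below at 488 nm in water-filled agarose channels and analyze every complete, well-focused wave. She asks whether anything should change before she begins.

The larval stage, lighting and interest in relaxation all recall a real difficulty with rolling experiments. When ChR2 in class IV nociceptors is excited from beneath a second instar larva in a water-filled agarose well, some four out of five rolls show the facing muscles contracting. Anyone who needs relaxation under those conditions should count the phases in about twenty rolls before committing to the setup.

Her larvae have no ChR2, and they will be crawling forward. There is no optogenetically triggered roll to carry muscles out of sight. The same body surface stays toward the objective as each wave passes, so each muscle can be followed through both shortening and lengthening. She can use the standard procedure.

1. Place each larva ventral side down and let it settle. Use the lowest light intensity that gives a clear signal, and keep the temperature steady.
2. Record quickly enough to capture several frames during both contraction and relaxation, with the same settings for every animal.
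3. Select complete forward waves in which the muscles of interest stay in focus. Exclude turns and backward waves by rules fixed beforehand.
4. Identify each muscle and follow its length and background-corrected fluorescence from before the wave until after it.
5. Measure contraction from the start of shortening to minimum length, and relaxation from that minimum to a preset fraction of recovery. Use length for these mechanical timings, because fluorescence decay also reflects the indicator's kinetics.
6. Average the waves for each segment within each larva, then summarize across larvae, treating the animal as the independent replicate.

Moving the light, adding a trigger or collecting extra animals to catch a rare phase would gain her nothing, since every accepted wave already contains both phases. She should begin as planned.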